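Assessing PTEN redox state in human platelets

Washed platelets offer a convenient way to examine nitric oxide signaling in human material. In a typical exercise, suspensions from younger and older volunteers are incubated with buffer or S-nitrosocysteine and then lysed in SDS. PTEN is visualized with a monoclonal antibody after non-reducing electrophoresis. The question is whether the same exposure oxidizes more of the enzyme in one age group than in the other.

Score each sample by its reduced PTEN band relative to total-protein stain, and compare it with the same volunteer's buffer control. For this normalized signal R, percent loss is 100 × (1 − R_exposed/R_buffer).

Taking the oxidized band's share of all visible PTEN is unsafe here. S-nitrosocysteine can generate an oxidized species that gives little antibody signal, so strong and weak responders may look equally unaffected.

Fading must then be tied to oxidation. Once any surplus alkylating agent is removed, three portions of each lysate receive vehicle, 20 mM ascorbate or 20 mM DTT. They stand in the dark for 30 minutes at 25°C, are quenched in non-reducing sample buffer containing 100 mM maleimide, and share a gel. DTT should bring exposed and control samples to equal intensity. A shortfall suggests platelet loss, degradation, irreversible oxidation or unfinished reduction. A disulfide is favored when DTT succeeds and ascorbate, proven active on a known S-nitrosothiol, fails.

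Because the supporting evidence comes from rat smooth muscle and a single antibody, run these controls on platelets before comparing age groups.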